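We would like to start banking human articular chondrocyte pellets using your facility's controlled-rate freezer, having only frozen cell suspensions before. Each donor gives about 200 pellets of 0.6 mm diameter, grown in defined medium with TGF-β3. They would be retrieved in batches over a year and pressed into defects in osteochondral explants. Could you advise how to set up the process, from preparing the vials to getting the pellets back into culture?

I would start with slow cooling in 10% DMSO and pilot it on one donor, since intact pellets usually survive less well than suspensions.

- Prepare vials of 10 to 20 pellets, or one experiment's worth. Younger pellets, around days 5 to 7, have less matrix to slow DMSO entry.
- Equilibrate on ice in 5% DMSO for 10 minutes, then 10% for 30 minutes, using 1 mL of defined medium with 2% human albumin.
- Cool at 1°C per minute, seed ice at about −7°C and hold for 10 minutes. Continue at 1°C per minute to −80°C, then store in vapour-phase nitrogen, boxed by retrieval batch.
- Thaw at 37°C until the ice just disappears. Going straight into defined medium can kill the surface cells needed for integration, possibly through the sudden protein drop. Wash each vial's contents in 10 mL of warm, DMSO-free 90% serum, then 50% and 10% for five minutes each, then defined medium. To stay serum-free, validate stepping down albumin instead.
- Recover individually in low-attachment wells with TGF-β3 for two to three days before implanting.

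Wide-bore tips pre-wetted with albumin prevent sticking and crushing.

In the pilot, compare 20, 40 and 60 minutes of loading against unfrozen pellets. Check live/dead staining of halved pellets at 48 hours, then GAG/DNA and integration in explants. Dead centres suggest longer loading or younger pellets are needed. Dead rims, which overall viability can hide, suggest revisiting the washes. Keep some suspensions from each donor so you can make fresh pellets if recovery disappoints.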